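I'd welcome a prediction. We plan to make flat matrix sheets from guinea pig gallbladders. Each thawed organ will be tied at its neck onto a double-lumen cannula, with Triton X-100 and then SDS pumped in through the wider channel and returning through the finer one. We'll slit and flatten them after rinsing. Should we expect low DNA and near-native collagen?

You have a flexible reservoir that is easier to enter than to leave. Under steady pumping, such a reservoir tends to stay taut and flush poorly. Its wall probably suffers from the tension, and material already washed out probably gets a chance to bind again.

Your fine return channel may act as the urethra does in a perfused rat urinary bladder, where filling roughly halves collagen and at least doubles residual DNA compared with open drainage. I suspect you will miss both targets and blame the detergents, although this isn't established for gallbladders.

The rat remedy is to cut off the apex, and since you want sheets, the equivalent costs little. Snip the blind end from a few gallbladders before perfusion, widely enough that nothing pools. Compare their DNA, collagen and thickness with closed and native organs, and adopt the open end if it gives cleaner, better-preserved tissue.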